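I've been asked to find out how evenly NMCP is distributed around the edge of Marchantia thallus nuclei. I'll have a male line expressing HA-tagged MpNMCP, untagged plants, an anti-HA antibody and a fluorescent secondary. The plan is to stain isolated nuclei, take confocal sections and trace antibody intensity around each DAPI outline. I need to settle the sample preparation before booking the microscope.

Seeing NMCP and thallus nuclei together makes me think about formaldehyde. In plants lacking that protein, routine fixation hides the DNA FISH signal of a male sex chromosome repeat, even though wild type stains well. If I were comparing that locus between genotypes, I would fix both at 0.1%.

My target here is an HA tag on a protein, though, and I won't be hybridizing anything to DNA. Immunostaining of HA-tagged MpNMCP works with 1% formaldehyde followed by antigen retrieval. The FISH problem gives me no reason to weaken a fixation that suits this assay.

I'll process tagged and untagged plants side by side, so that I can see how much fluorescence comes from nonspecific antibody binding. Both will get the same antibody dilutions and microscope settings. I'll trace only nuclei with intact outlines, and I'll avoid saturation, which would make an uneven rim look uniform.

I'm going ahead with 1% formaldehyde, antigen retrieval and our normal anti-HA staining.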